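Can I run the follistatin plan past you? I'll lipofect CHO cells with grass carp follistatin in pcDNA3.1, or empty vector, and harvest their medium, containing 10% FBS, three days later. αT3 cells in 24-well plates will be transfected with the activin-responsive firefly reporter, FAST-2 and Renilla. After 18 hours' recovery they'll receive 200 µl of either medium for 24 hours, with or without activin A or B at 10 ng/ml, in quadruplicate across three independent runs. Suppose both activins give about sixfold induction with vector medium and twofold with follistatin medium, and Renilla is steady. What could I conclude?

My first question is whether the medium could plausibly hold enough follistatin. Activin at 10 ng/ml is about 0.4 nM, and two follistatin molecules enclose each dimer, so neutralisation needs roughly 30 ng/ml, or 6 ng per well. Three days of secretion from transfected CHO cells could readily supply that. Binding is tight and both proteins are well conserved among vertebrates, so a carp protein blocking these activins is reasonable.

Next I wonder about the rest of the medium. Serum contains follistatin and other activin-binding proteins, and three days of culture consumes nutrients. But both media have the same serum, lipofection and conditioning time, and the sixfold response in vector medium shows that the assay works against that background. To explain the result, follistatin medium would have to be selectively harmful enough to remove most of the response. With Renilla steady, general toxicity or reduced expression on that scale is unlikely.

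I also consider the denominator, because αT3 cells can make their own activin and follistatin might lower basal reporter activity. That would tend to increase fold induction over the matching baseline, so it would not manufacture this inhibition. A threefold rise in baseline could do so, but there is little reason to expect one, and the wells without activin will show it directly.

I would conclude that medium from CHO cells expressing grass carp follistatin inhibits signalling by both activin A and activin B, as expected of a secreted, functional activin antagonist. With similar baselines, sixfold to twofold is about a two-thirds fall in stimulated activity, or 80% inhibition of the increase above basal. I would show the normalised values for all conditions. Sequestration of activin is the likeliest mechanism, although measuring binding or comparing potency against A and B would take further experiments.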